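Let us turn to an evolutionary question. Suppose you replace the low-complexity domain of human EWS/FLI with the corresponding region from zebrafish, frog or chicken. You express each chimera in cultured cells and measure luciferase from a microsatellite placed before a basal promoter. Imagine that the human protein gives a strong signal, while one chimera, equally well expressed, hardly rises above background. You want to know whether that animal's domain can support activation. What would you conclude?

Conclude only that the repeat alone is insufficient for that chimera. An altered EWS domain can fail there, equal wild type at the native promoter, and switch on just some endogenous targets. So test every chimera side by side on the isolated NR0B1 repeat and on about 1.6 kb of its native promoter. Compare each with the human protein and a domain deletion, keeping the scores separate. Reserve "inactive in these assays" for double failures, and check real genes by knockdown and rescue. This behavior is documented for one human mutant, so for chimeras you must find out.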